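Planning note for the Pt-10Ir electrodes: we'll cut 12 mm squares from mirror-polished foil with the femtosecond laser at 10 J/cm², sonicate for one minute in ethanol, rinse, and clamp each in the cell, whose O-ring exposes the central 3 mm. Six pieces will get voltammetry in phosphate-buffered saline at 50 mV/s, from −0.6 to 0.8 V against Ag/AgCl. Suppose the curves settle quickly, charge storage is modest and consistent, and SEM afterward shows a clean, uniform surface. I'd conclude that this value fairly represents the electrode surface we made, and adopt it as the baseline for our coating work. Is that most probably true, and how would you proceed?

My first question is whether cutting changes the surface you measure. At 10 J/cm² a femtosecond laser ablates Pt-Ir, roughening the edge and throwing off particles that could add electrochemical area. But the O-ring leaves at least 4.5 mm between the exposed disc and any cut, far beyond the expected thermal damage. Some debris could travel that far and survive brief sonication, yet a meaningful deposit should give elevated or scattered charge storage, or visible texture. Modest, consistent values and clean SEM images argue against it.

Since the SEM comes afterward, could cycling have removed a loose layer before you looked? If that layer contributed much charge, I would expect the curves to drift downward as it went, whereas yours settle quickly. Ethanol residues can adsorb on platinum and suppress its features, but rinsing and repeated sweeps into the oxide region should clear them.

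The window of −0.6 to 0.8 V against Ag/AgCl is the conventional one for platinum alloys in neutral saline, and smooth foil has no deep pores that would lag at 50 mV/s. Leakage under the O-ring would enlarge the wetted area, but it would be unlikely to do so stably and equally across six clampings. Charge storage does depend on electrolyte, window and scan rate, which is fine for a baseline measured the same way as the coatings.

Your conclusion is most probably true. I would adopt the mean and standard deviation of the settled cycles across the six pieces, normalized to the exposed geometric area of about 0.071 cm², and go on to the coating work with the same cell and settings.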